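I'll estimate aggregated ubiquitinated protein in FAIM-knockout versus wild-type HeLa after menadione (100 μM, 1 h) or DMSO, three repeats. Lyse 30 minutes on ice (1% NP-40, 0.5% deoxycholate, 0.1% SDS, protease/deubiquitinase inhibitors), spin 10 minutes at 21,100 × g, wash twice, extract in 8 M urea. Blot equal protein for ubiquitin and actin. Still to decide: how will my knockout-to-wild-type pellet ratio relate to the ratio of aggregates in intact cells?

If I imagine this ratio being wrong despite clean DMSO lanes and even actin, I first suspect ubiquitinated protein that pellets without being aggregated, such as that attached to chromatin or cytoskeleton. To create a false difference, it would have to be abundant and respond to menadione differently between genotypes. Three detergents and two washes should remove most soluble and membrane-bound conjugates, so I expect mainly a shared background that pulls the ratio somewhat towards one. Quantifying the high-molecular-weight smear avoids monoubiquitinated histones.

Then I work back to loading. If equal protein means equal amounts of each urea extract, I am measuring ubiquitin per unit of pellet. A threefold increase in conjugates with a doubled pellet would read as 1.5-fold. Much of this pellet should be structural and nuclear material common to both lines, so I expect milder compression than that, but actin cannot verify it because oxidation can change its solubility.

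Finally, I wonder about cells that never reach the tube. Menadione could detach the most damaged knockout cells. Extensive loss within an hour seems unlikely, and collecting floating cells covers it.

I expect your ratio to track the direction and rough size of the cellular difference, probably understating it somewhat. It represents detergent-resistant, sedimentable aggregates, since small or fragile ones stay in the supernatant. I would start with equal total lysate protein, load equal fractions of each pellet extract, and compare each genotype's menadione signal with its own DMSO control.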